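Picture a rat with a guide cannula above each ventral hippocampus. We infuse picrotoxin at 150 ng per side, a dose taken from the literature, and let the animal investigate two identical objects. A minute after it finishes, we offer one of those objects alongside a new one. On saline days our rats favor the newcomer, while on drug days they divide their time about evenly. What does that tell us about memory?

It tells us little so far. Although called subconvulsive, that dose can produce seizure signs in most rats and reduce sampling, even without stressors, and so can 100 ng. Those are your leading explanations. Score wet dog shakes, twitching and convulsions from infusion onward, compare sample exploration between treatments, and lower the dose if signs appear. Trust a deficit that persists without either problem. Add a muscimol condition too, because even one-minute recognition can need the dorsal hippocampus. Laboratories disagree on these effects, so pilot in your own animals.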